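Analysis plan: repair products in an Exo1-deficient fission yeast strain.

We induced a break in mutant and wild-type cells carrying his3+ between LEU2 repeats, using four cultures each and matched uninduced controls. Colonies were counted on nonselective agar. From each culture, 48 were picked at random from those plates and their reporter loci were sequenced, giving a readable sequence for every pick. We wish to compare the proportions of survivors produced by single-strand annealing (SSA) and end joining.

We will calculate pathway proportions directly from the recorded outcomes. SSA is at risk of being undercounted when it is inferred from growth without leucine, because a colony with the correct product can fail on a replica and be mistaken for end joining. Here, colonies were picked without selection and identified by sequence. Marker expression played no part in sampling or scoring, so no reclassification is needed.

Intact LEU2 with the intervening DNA deleted will count as SSA, and a junction showing end joining will count as such. Parental sequences will be listed separately, since they may be uncut or precisely rejoined. Any other rearrangement will have its own category.

Each count will be divided by 48, reported with a binomial interval, and corrected for the matched uninduced background. Strains will be compared using cultures as replicates. Survival will be reported separately as induced divided by uninduced plating efficiency. Conclusions will concern final products among survivors, as this design does not measure repair speed and may miss rare outcomes.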